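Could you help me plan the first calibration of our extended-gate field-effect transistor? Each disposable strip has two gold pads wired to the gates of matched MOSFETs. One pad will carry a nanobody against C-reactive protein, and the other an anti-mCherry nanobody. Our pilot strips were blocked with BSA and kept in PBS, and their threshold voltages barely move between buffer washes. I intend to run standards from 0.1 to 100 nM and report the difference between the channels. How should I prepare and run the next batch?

Your washes show that the pads are stable without protein. A BSA-blocked reference can still change potential when protein touches it, even if that protein washes off. The MOSFET reports this as a threshold shift, and subtraction assigns it to C-reactive protein. Real binding may give only around ten millivolts, so an error of a few is substantial. The overnight soak below is the step that addresses it.

1. Attach both nanobodies in buffer containing 0.1% BSA. Wash with the same buffer, followed by 1× PBS.
2. **Keep both pads overnight at 4 °C in 10 nM lysozyme in 1× PBS**, about 0.14 µg/mL. Leave a few spare strips in plain PBS.
3. Wash with 1× PBS and apply blank sample buffer for 15 minutes at room temperature.
4. Wash with 0.001× PBS and take the baseline in that solution.
5. Apply each standard for 15 minutes at physiological ionic strength, then wash and measure as you did for the baseline.

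Run the full concentration range and analyte-free matrix over soaked and unsoaked references. The soaked ones should move no more than blanks do. If the unsoaked ones also pass, you can omit the treatment.

Graph the channels separately before taking any difference. The sensing pad should still respond after soaking and should account for the concentration dependence. Try unrelated proteins on that pad too, since two nanobody coatings can move in opposite directions. Place your detection threshold three standard deviations past the mean of protein-exposed references, in the direction of binding.

This treatment has been tried on very few surfaces, its mechanism is unknown, and clinical samples may still move a reference occasionally. Lysozyme is also positively charged and may associate with an acidic analyte such as yours. If it interferes, screen other dilute protein blockers for one that quiets the reference and preserves the response.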